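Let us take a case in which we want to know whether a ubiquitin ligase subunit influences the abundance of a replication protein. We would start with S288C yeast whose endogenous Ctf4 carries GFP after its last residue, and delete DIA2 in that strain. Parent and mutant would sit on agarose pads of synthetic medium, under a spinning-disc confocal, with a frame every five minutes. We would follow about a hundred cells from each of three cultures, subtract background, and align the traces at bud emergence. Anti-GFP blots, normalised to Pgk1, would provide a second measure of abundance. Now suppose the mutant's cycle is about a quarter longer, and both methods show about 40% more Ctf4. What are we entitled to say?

I first wonder whether GFP impairs Ctf4. Both strains carry the same fusion, so a tag defect cancels unless it interacts with losing Dia2. That is conceivable, since both proteins act at replication forks, but it would have to generate most of a 40% increase. The modest slowing is in keeping with DIA2 deletion alone, and nothing here suggests a seriously defective fusion.

The mutant also differs in growth. Slower cycling gives GFP longer to mature, and larger cells can contain more of everything. However, the blot detects immature GFP too, and normalising to Pgk1 largely removes size and general accumulation effects. Pgk1 would have to fall by nearly 30% to fake the blot result, alongside a matching imaging artefact. A changed mix of cell-cycle stages could affect the blot, but traces aligned at budding let me compare similar stages. I doubt these effects explain the agreement.

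I'd say that deleting DIA2 raises Ctf4-GFP abundance by about 40% and lengthens the cycle by about a quarter, so Dia2 does influence Ctf4 levels. The effect could be indirect, including through replication stress. Claiming that Dia2 targets Ctf4 for degradation would require turnover and ubiquitination measurements, and these data don't show that extra Ctf4 causes the delay.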